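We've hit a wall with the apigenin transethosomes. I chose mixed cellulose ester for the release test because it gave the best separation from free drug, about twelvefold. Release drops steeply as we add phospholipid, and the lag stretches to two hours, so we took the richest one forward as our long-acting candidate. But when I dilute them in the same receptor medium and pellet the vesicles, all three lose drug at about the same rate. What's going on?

Your membrane may be creating much of the slowdown. Mixed cellulose ester can bind polyphenols and may collect lipid, mimicking sustained release in the richest formulation. That fits the growing lag, and choosing the biggest separation favours such artefacts.

The other strong candidate is partitioning. Apigenin favours the bilayer, so more phospholipid lowers the free concentration in the donor and slows transport, even if drug leaves each vesicle quickly. Dilution largely removes that effect, so you don't yet have evidence that the richest formulation is longer acting. Pelleting could also be too slow to reveal differences, particularly if most drug is already out at your first point.

First, run all three formulations and drug solution on your membrane and on prewetted PTFE or regenerated cellulose of matching pore size. Solution alone can cross two membranes equally fast while vesicles rank differently. Sonicate the used membranes in ethanol for 15 minutes and assay retained apigenin. Reject a membrane that combines slower release, longer lag and greater retention, but check the receptor for lipid, since vesicle passage can inflate rates.

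If the trend persists across membranes, add apigenin to blank vesicles at each lipid level just before a Franz run, matching drug and ethanol concentrations. If they reproduce your curves, prior encapsulation isn't responsible. To test the pelleting timing, use brief ultrafiltration after checking recovery.

Meanwhile, keep all three candidates. A lipid reservoir can still prolong delivery on skin, where little dilution occurs, so choose using finite-dose skin permeation and deposition over 24 hours at 32 °C.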